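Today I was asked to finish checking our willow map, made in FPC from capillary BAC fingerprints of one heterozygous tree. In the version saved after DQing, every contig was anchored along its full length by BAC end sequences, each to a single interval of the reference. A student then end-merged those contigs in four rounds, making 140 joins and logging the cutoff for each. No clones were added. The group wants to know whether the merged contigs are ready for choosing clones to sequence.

The main job is to audit the 140 merges, starting with the loosest, by comparing the reference positions on either side.

I did consider whether the merge log could be the wrong place to look. That happens when unrelated regions share enough bands to join in the initial build. The DQer only retries at stricter cutoffs, so such contigs can persist, often with about 20% or more questionable (Q) clones. Ranking by Q fraction is then a way to find them, although its success varies between labs and needs checking against random contigs. Here, though, every contig going into the merges was already anchored from end to end to one interval. That independently excludes the inherited false joins, and a Q ranking would add nothing. Any new error has to sit at a logged merge.

First, I will sort the log by cutoff and note which two contig ends each join connects.

Second, I will pull the existing alignments for clones on both sides. I want repeat-masked ends that map unambiguously, in consistent orientation, within about twice the mean insert length. Since the data are already here, I can do this for every join.

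Third, I will accept joins whose ends lie in adjacent or overlapping intervals. If both pieces cover the same interval, they may be the two haplotypes, and I will not call that a chimera.

Fourth, I will undo any join with at least two clones on one chromosome and at least two on another, or with clusters far apart on the same chromosome. One stray clone is only a reason to recheck or remove that clone.

Finally, I will confirm that each resulting contig maps to one region, record the reversed joins, and pass the map on for clone selection.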